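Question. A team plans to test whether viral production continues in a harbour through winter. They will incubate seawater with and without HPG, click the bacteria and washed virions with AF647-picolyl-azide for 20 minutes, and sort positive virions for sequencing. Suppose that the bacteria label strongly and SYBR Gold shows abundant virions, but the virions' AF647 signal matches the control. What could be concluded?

Model answer. One might fear that cold cells take up no HPG, but the strongly labeled bacteria dispose of that.

What remains is a negative result from objects at the edge of detectability, supported by a positive control that is much easier to see. Such a control shows that the chemistry works. It cannot show that a far smaller target acquires enough signal to register, and below that level labeled and unlabeled objects look alike.

The harbour's virions contain much less protein than its bacteria, so after 20 minutes even newly made ones may be indistinguishable from noise. The error would be towards underestimating production, perhaps to the point of declaring that it stops in winter. The team could conclude only that this procedure detected no new virions.

For virion sorting they should start with a six-hour, oxygen-free click at low dye concentration, which can make positives brighter and background fainter while still yielding sequenceable DNA. All solutions should be bubbled with argon. The fresh reaction should contain 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine, in a small, closed, nearly full tube. It should run in darkness at room temperature. They should set the gate with a no-HPG control clicked for the same six hours, sort any population above it, and confirm by microscopy that those particles carry both AF647 and SYBR Gold.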